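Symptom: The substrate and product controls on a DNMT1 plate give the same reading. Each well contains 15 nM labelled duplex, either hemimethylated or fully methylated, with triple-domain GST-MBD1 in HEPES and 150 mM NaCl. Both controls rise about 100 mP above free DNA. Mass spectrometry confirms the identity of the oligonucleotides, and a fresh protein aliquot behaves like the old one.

Raise NaCl to 400 mM in the detection step and use 1.5 µM GST-MBD1. At physiological salt, the linked domains probably grip the DNA backbone strongly enough to hide their methylation preference. Extra salt suppresses that attraction, and micromolar protein compensates for the weaker binding. Keep the DNMT1 reaction itself free of NaCl, which inhibits it. Whether competitor DNA would also help is untested. This fix may not transfer, since laboratories report mixed outcomes, so verify it by titrating both controls to several micromolar protein from 150 to at least 400 mM NaCl.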